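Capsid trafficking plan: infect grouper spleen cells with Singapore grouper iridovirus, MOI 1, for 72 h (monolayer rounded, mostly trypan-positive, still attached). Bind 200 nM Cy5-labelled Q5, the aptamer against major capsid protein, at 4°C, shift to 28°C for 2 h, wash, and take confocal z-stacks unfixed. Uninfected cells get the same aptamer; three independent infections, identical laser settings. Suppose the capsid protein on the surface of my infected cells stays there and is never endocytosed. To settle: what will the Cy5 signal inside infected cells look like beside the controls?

An aptamer reports endocytosis only when the plasma membrane keeps it out by every other route. Q5 is a charged oligonucleotide that cannot cross an intact bilayer, so in healthy cells it should bind the surface at 4°C and move inward only when membrane traffic resumes. Imaging unfixed cells is meant to preserve that barrier.

Could the aptamer get into my cells without being carried by surface capsid protein? Bulk uptake and dye stickiness might add some background, but the decisive detail is that most cells are trypan-positive at 72 h. Their membranes have already failed, even though they remain attached. Q5 is considerably larger than trypan blue, but cells dying this late in infection will generally admit short oligonucleotides too, and it has over two hours to diffuse in. Once inside, it meets abundant major capsid protein in the cytoplasm and viral assembly sites, which will hold it through the wash. Dead cells also retain labelled oligonucleotides nonspecifically. The uninfected controls have intact membranes and no capsid protein, so they share neither effect.

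Infected cells will therefore show clear internal Cy5, probably both diffuse and concentrated at assembly sites, while controls will be dark or have a few faint puncta. This will happen even though no surface capsid protein is endocytosed. The z-stacks will correctly place the signal inside, and all three infections should agree, making it easy to mistake for trafficking.

To test trafficking, I should use an earlier time when membranes are intact, include an impermeant viability dye, and score only cells that exclude it. I also need a sample held at 4°C, where internal signal would reveal leakage, and a scrambled Cy5 oligonucleotide on infected cells. The scrambled control alone would not be enough, because Q5 that leaks in can still bind its target specifically.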